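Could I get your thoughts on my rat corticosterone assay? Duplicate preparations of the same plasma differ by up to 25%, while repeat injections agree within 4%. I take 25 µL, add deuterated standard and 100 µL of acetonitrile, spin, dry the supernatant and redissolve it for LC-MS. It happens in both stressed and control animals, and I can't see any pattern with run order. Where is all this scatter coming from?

My best bet is the measurement of plasma or internal standard. Your repeat injections largely clear the instrument, and once the standard is properly mixed in, it should correct for later losses.

Small plasma aliquots are easily upset by fibrin or incomplete mixing after thawing, so vortex, spin and reverse pipette. If you add only 5 to 10 µL of standard in volatile solvent, switch to a positive-displacement pipette.

Next comes poor equilibration, since acetonitrile forms clumps that can trap protein-bound corticosterone before the standard has mixed with it. Add the standard in 25 µL of 10% methanol, mix and wait 15 minutes, then add 200 µL of acetonitrile and vortex for a minute.

Check the raw areas in your discordant pairs first. Steady corticosterone with varying standard points to standard addition, while the reverse suggests plasma sampling or trapping. Then prepare six replicates of one pool each way, old and revised, weighing the plasma aliquots (about 25.6 mg). Aim for a CV below 10%.

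If scatter persists, pool some supernatant and split it before drying. Disagreement between those portions implicates the final steps or ion suppression that the standard isn't tracking. Redissolve in methanol before adding water, and if necessary extract with 1 mL of MTBE instead of precipitating.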